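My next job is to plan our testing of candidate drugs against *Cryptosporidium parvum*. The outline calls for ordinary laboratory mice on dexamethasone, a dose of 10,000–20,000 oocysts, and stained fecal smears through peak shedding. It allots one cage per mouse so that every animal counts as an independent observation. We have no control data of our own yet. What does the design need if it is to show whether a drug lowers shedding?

Above all, I need untreated mice that shed well, and this outline works against that. Housed alone, roughly a third or more of these mice will show nothing on smears, and counts will run several-fold to tens of times below those of grouped animals. A good drug could look useless. Social stress or re-exposure from cagemates might explain the difference, but the cause is unknown.

With four per cage throughout, nearly all should shed. I can still get individual samples by standing each mouse in a 1-L plastic beaker for about 10 minutes. I'll do that on several days and average its counts.

What I lose is independence. I must randomize whole cages, several per arm, and analyze their means. The usual sample size gets multiplied by 1 + 3ρ for cages of four, with ρ the within-cage correlation, so I need grouped pilot controls to estimate that and the variance.

Nothing in our question requires blocking transmission, and extra mice cost less than failed controls. I'll rewrite the outline for fours and power it by cage.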